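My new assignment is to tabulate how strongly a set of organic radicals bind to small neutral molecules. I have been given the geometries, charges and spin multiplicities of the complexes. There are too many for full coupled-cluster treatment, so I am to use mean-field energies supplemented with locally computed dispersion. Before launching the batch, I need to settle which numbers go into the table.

Only the dispersion step of HFLD needs restricted orbitals, so I need not use them throughout. I will calculate the counterpoise-corrected interaction energy with unrestricted Hartree–Fock (UHF), then add dispersion from quasi-restricted orbitals. Restricted reference energies tend to be worse for aromatic radical cations with water and no better on average elsewhere. UHF's problems in MP2 do not change that. I will inspect ⟨S²⟩ for every complex and radical, and consider restricted reference energies only where contamination is strong, taking a deviation above about 0.2 as a rough warning.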